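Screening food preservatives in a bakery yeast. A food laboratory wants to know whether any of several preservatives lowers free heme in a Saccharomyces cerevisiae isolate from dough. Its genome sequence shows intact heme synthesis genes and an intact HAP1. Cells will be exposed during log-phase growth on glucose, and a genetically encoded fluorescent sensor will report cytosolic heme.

Plan this screen around the high-affinity sensor HS1. The customary HS1-M7A owes its 20-50% occupancy to the defective HAP1 of S288C derivatives. Functional Hap1 keeps free heme much lower without causing deficiency, so M7A is usually almost empty and active compounds could look inert. HS1, roughly 70% occupied in W303, has room to fall. Because that estimate is provisional and comes from another strain, first calibrate both sensors in the isolate, using heme-depleted cells and permeabilized, hemin-saturated cells. Keep whichever has an untreated reading most clearly above empty, relative to replicate noise.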